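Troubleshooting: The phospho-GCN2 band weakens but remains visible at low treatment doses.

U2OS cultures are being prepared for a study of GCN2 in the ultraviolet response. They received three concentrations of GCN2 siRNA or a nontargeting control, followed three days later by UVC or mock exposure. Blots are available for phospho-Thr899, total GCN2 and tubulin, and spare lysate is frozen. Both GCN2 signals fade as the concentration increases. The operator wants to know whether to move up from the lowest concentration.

Quantify how much GCN2 protein remains at each concentration, and move up if the lowest leaves a substantial amount. The ordinary reading of this blot is sound: the leftover bands indicate incomplete knockdown.

A lingering Thr899 band needs different handling in cells treated with the inhibitor A-92. That compound can stop eIF2α phosphorylation while sparing much of the kinase's autophosphorylation, so trying to erase the band invites overdosing. Its working dose is the lowest that prevents the induced rise in phospho-eIF2α without raising it in resting cells. Findings on that mismatch vary between laboratories, and anyone adding A-92 should check both phosphorylation sites in their own cells.

These cultures, however, received siRNA. It reduces the amount of kinase, and the phosphorylated band is fading along with the protein. Proceed with routine knockdown optimization.

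1. Use unsaturated exposures to divide total GCN2 by tubulin in each lane. Divide that value by the corresponding value for the nontargeting control to obtain the fraction of protein remaining.

2. Confirm that UVC increased phospho-Thr899 in the control cells, which shows that the stimulus worked.

3. Compare phospho-Thr899 across the irradiated lanes, normalizing to tubulin. Dividing by total GCN2 would hide the loss, because the remaining molecules can still be activated.

4. Select the lowest siRNA concentration at which depletion levels off and the cultures remain healthy. If plenty of protein survives at every concentration, improve the transfection or allow more time.

5. Repeat with an independent siRNA to guard against off-target effects.

6. Probe the spare lysate for phosphorylated and total eIF2α as the usual functional confirmation. Depletion should reduce the UV-induced increase.

Some translation arrest and stress granule formation can persist after UV even when GCN2 is well depleted, so neither is a reason by itself to add more siRNA.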